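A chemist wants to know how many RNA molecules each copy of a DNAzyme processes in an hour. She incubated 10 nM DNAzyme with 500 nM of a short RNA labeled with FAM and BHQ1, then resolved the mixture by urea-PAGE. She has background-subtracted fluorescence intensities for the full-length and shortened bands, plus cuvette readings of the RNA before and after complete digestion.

These bands contain BHQ1 that has undergone denaturing electrophoresis, which can largely disable it, probably chemically. Intact RNA may exceed half the product's brightness, so cuvette or FRET ratios can badly undercount turnovers.

Each intensity equals moles times in-gel brightness: S = a × n for substrate and P = b × m for product. Defining f = b/a gives the cleaved fraction, m/(m + n) = P/(P + f × S). Multiplying by 500/10 gives turnovers.

Evidence across probes is sparse, so measure f as the fully cleaved to intact signal ratio of equimolar standards on the same gel.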